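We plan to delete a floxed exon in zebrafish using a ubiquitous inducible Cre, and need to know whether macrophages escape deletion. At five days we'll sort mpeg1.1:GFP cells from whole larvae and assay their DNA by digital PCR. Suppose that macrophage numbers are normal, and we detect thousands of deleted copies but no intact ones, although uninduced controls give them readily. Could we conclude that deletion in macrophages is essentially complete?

You are using one marker to stand for a cell type throughout the body, which invites other lineages into the tube. Here those include metaphocytes, neutrophils, and NK-like and dendritic-like cells, all of which express *mpeg1.1*. That is why a bulk expression profile from this gate needs separate evidence of identity.

To mislead you, though, the extra cells must supply something that you then assign wrongly to macrophages. Your conclusion rests on an absence. Macrophages are a substantial part of the pool, and their companions can't erase intact copies from their DNA. If essentially every sorted genome lacks the exon, theirs do too.

So yes, that result would support your conclusion. Use the ordinary live, single, GFP-positive gate.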